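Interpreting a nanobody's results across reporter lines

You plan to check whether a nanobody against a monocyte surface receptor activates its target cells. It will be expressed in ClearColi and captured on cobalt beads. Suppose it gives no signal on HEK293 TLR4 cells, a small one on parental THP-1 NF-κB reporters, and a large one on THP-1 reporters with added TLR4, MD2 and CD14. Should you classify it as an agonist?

Suspect the preparation first. Bacterial contaminants in ClearColi protein produce this same pattern. The parent line reacts only faintly to them despite its strong response to synthetic TLR2 ligands, so neither quiet line clears your sample.

To investigate, use polymyxin B resin, which removes much of this activity. That result comes from one protein on one reporter clone, so start with a portion. Dialyze into phosphate buffer, pH 7.4, with 150 mM NaCl, keeping some untreated. Wash 200 µl of resin twice using endotoxin-free PBS, then rock it continuously with 1 mg of nanobody in 1 ml for 8 hours at room temperature. Remove the beads and verify recovery and antigen binding.

Apply equal concentrations of treated and untreated nanobody to the three-gene reporters (50,000 cells, 100 µl, 24 hours), with buffer, ultrapure LPS and lipopeptide controls. Matching prevents protein loss from imitating cleanup.

If the signal falls, treat the batch and confirm on your target cells. If any persists, compare a nanobody batch made in mammalian cells before classifying it as an agonist.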